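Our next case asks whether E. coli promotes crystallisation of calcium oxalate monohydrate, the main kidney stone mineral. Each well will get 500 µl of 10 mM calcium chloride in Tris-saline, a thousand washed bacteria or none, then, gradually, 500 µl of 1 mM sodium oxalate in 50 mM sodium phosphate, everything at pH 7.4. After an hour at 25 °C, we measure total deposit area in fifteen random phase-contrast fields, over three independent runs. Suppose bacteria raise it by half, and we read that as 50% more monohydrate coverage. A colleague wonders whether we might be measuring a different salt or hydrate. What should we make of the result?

The phosphate is intended as a buffer, but it also precipitates calcium. After mixing, each well contains 5 mM calcium, 25 mM phosphate and only 0.5 mM oxalate. At pH 7.4 this is heavily supersaturated for calcium phosphate, which should appear within minutes as amorphous material and may mature towards apatite or brushite. Tris-saline will not prevent this, and gradual addition delivers fifty phosphates with every oxalate.

Oxalate can capture at most 0.5 µmol of the 5 µmol of calcium, whereas phosphate can capture most of it. Calcium phosphate could therefore outweigh the oxalate salt severalfold or more, while also lowering the free calcium that drives oxalate crystallisation. Some oxalate may form the dihydrate, but that is a smaller problem. Total phase-contrast area counts all these solids together.

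The colleague's concern is well founded. The result means 50% more area covered by deposit, probably mostly calcium phosphate, and cannot be read as 50% more monohydrate. The experiment should be repeated with oxalate in phosphate-free Tris-saline, with the hydrate confirmed by Raman, infrared or X-ray diffraction. Running the original recipe without oxalate, with and without bacteria, offers a quick check and should still produce abundant deposit.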